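Whatever a probe cannot reach will seem not to be there. Spectroscopists boost magnetic resonance signals from fungal walls with a dissolved radical. Soak intact mycelium in it and you may gain nothing, probably because it cannot approach the tightly packed polymers. Grind the two together and the signal rises. Surrounding a specimen with a reagent doesn't guarantee contact.

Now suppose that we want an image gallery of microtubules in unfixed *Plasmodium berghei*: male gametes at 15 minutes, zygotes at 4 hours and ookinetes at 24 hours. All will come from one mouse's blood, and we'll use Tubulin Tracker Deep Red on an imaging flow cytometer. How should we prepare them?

Notice that our target lies inside a cell that rebuilds itself between samples. If entry gets harder, signal falls even as the target accumulates. Our dye is the radical, and the microtubules are the buried polymers. You couldn't deduce which stage resists, but it turns out that the early ones stain directly, while intact ookinetes can give almost nothing. Your gallery would show microtubules vanishing just when the array is complete.

Not every lab sees this, so keep an untreated aliquot for comparison. Grinding would destroy what we want to see, so give the other ookinetes 250 micrograms per milliliter of lysophosphatidylcholine for two minutes. Wash, then stain at 1:2000 for 45 minutes at room temperature. Look for peripheral staining that the untreated cells lack. Expect it in only some cells, and report what fraction they are.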